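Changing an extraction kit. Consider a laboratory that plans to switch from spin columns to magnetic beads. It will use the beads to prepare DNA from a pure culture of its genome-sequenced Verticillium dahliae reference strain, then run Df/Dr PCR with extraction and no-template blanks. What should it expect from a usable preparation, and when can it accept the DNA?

Accept the DNA on the usual evidence, which is a 490 bp band and empty blanks. Extra caution belongs to the naming of unidentified cultures, because Gibellulopsis nigrescens can give a matching band, at least under one laboratory's conditions. Important identifications of that kind need an ITS tree. Here the starting culture is pure and its genome has been sequenced, so its identity is established whichever kit extracts it. Expect the ordinary product, and if it appears with clean controls, go ahead and use the preparation.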